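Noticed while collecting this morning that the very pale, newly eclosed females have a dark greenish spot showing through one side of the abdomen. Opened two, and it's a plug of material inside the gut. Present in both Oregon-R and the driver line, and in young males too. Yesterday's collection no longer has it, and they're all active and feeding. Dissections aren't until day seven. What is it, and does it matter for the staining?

That's the meconium, the remains of the larval midgut, which is shed into the lumen during metamorphosis. It's normal in both sexes and is usually passed within the first day, which is why yesterday's flies no longer have it. It will be long gone by day seven and won't affect your staining, so carry on as planned.

It's also handy when collecting, because a pale female with that spot is almost certainly still a virgin.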